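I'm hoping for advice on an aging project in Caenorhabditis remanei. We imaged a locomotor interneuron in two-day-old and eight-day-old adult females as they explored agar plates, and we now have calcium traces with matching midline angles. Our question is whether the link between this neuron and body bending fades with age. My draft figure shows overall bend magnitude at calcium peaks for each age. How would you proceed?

Plot undulation and turning separately. They tend to trade off, so cancellation in overall magnitude could masquerade as lost coupling, even after signed or phase tests.

Fit principal components to young wild-type postures spanning travel and turns, and use them for both ages. Each posture's reconstruction from the top two is undulation, and whatever remains is turning. Total the absolute angles of each, then average these amplitudes around peaks within forward runs.

Transfer to aged C. remanei is uncertain, so make sure the reconstruction still captures their travelling wave.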